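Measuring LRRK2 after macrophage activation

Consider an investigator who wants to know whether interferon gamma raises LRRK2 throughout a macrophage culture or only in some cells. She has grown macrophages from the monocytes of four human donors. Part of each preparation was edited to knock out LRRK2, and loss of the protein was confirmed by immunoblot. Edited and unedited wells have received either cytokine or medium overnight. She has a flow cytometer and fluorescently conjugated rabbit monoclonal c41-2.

A comparison of normal and knockout cells works when the normal cells hold enough protein to rise above background staining. For LRRK2, this depends heavily on species. Mouse macrophages in culture contain around one-fifth of the human amount, and even a good antibody may fail to resolve them from knockouts. Mouse experiments therefore often call for a BAC transgenic line that overexpresses normal Lrrk2. These macrophages are human, so that shortage does not apply, and the ordinary comparison is appropriate.

The investigator should detach the cells, label them with a fixable viability dye, block Fc receptors, and then fix and permeabilize them. She should titrate c41-2 and use the concentration that best separates unedited from knockout cells. For each donor and treatment, specific signal is the median fluorescence of unedited cells minus that of identically treated knockouts. Matching the treatment matters because activation can alter background fluorescence.

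The histograms then answer her question. Movement of the whole peak suggests a general response, whereas a new bright shoulder suggests a responding subset.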